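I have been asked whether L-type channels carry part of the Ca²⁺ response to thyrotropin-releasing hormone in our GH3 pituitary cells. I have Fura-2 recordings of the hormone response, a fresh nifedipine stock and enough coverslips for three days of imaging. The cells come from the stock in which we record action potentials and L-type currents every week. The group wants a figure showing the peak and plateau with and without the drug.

Most people would preincubate with nifedipine in the dark, take a baseline and add the hormone. Is there any reason for me to do otherwise?

That design can mislead in lung fibroblasts and some other non-excitable cells. They may have no working L-type channels, and nifedipine itself can raise their Ca²⁺, so an unseen rise during preincubation can pass for block. With such cells I would first test for depolarisation-evoked entry and record the whole wash-in against a drug-free baseline.

My cells, however, fire action potentials, and we measure their L-type currents routinely. The target is established, and this is the kind of cell for which the ordinary design is suited. I will go ahead with it.

I will preincubate coverslips in light-protected nifedipine or matched vehicle, alternating the two each day. After taking a baseline, I will add the hormone with the treatment still present, keeping ultraviolet exposures brief. Then I will compare peak and plateau, with coverslips as replicates, and read a reproducible reduction as an L-type contribution.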